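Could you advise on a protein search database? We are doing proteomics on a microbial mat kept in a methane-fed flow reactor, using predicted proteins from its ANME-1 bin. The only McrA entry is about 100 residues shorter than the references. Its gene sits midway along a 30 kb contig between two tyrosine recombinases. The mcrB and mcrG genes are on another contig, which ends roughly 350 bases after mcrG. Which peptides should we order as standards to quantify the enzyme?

Those two recombinases are the clue. In some ANME-1, XerC/XerD-type integrases flank a truncated extra mcrA. Your database may contain only that copy, while the start of the full-length gene lies uncalled in the last 350 bases after mcrG.

Confirm the recombinase family, then search those bases against full-length ANME-1 McrA in all six frames. Align any hit and your short gene to the same reference. Pieces of one gene should be complementary apart from assembler overlap, whereas shared positions with different neighbors indicate two loci. Verify the junctions in the reads and assembly graph, and check that both contigs match in coverage and affiliation.

If you find the fragment, recover the rest by long reads or by PCR and sequencing before ordering. That also tests an arrangement so far seen only in metagenome-assembled genomes. Put both proteins in the database and choose peptides unique to the full-length one, supported by McrB and McrG peptides. Shared peptides would measure the sum of both products, and nobody knows what the short copy does.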